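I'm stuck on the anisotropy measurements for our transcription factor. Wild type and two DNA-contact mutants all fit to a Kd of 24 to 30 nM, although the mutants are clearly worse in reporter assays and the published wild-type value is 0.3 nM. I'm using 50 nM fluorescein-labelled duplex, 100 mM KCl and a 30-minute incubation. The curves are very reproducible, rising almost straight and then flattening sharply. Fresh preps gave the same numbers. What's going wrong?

Your probe concentration is almost certainly too high to measure these affinities. With 50 nM duplex and a Kd near 0.3 nM, essentially all added protein binds until the DNA runs out. That gives a straight rise, a sharp corner and a midpoint near 25 nM. Even a mutant ten times weaker would look much the same.

Lower the duplex as far as your reader allows, usually 0.5 to 1 nM for fluorescein. A midpoint that falls with probe concentration confirms the diagnosis. Titrate protein in twofold steps from about 0.02 to 200 nM, using low-binding plates and 0.01% Tween 20 to limit losses. Read at 30 and 90 minutes, since equilibration slows at low concentrations, and fit with the quadratic binding equation. Refitting the old curves won't recover reliable affinities.

Wild type may still be too tight to measure. If so, raise KCl to 200 to 250 mM for all three proteins and compare relative affinities. For an absolute Kd at 100 mM KCl, use a gel shift with about 10 pM radiolabelled duplex. If the mutants still match wild type, test specificity with competitor DNA and check their nuclear levels in cells.

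Keep the existing curves, because their breakpoints give each prep's active concentration if you know the binding stoichiometry.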